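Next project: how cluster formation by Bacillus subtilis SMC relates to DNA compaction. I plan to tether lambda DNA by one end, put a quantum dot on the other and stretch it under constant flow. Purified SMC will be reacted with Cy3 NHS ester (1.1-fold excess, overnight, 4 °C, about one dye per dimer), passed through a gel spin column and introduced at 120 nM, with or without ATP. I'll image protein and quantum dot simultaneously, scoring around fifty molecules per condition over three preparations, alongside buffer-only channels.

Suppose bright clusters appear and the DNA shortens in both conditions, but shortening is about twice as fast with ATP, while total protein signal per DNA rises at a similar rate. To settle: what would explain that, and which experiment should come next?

Under constant flow, the quantum dot reports DNA length, while integrated Cy3 intensity reports roughly how much SMC is bound. Together they give compaction per bound protein. Labelling could alter SMC activity somewhat, but one dye per dimer is light, and both conditions use the same labelled stock, so it is an unlikely source of the ATP difference.

Twice the shortening rate at similar loading would mean that ATP makes bound SMC more effective at compacting DNA. Binding, clustering and some compaction need no nucleotide. ATP probably helps clusters capture or hold DNA loops, perhaps through head engagement, although these data would not establish active loop extrusion.

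Next, separate ATP binding from hydrolysis. Run wild type alongside a Walker A binding mutant and the Walker B mutant E1118Q, which engages its heads but hydrolyses very slowly, each with and without ATP. Compare shortening at matched Cy3 signal. If E1118Q keeps the acceleration and the binding mutant loses it, ATP binding and head engagement suffice. If both lose it, hydrolysis is probably required.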